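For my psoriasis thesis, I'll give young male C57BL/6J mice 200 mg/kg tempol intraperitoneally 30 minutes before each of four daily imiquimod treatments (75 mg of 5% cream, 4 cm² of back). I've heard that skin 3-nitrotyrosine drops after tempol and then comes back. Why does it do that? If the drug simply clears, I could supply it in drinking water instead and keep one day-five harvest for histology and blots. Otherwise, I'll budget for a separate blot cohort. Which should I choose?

The timing is known, but the explanation is not. Under your injection regimen, the signal falls within 30 minutes and is at diseased levels again by 24 hours, while daily treatment reduces macrophage influx and discomfort behaviors. The fall may reflect less nitration by peroxynitrite. Another untested possibility is a change in the skin's blood content, as an anti-mouse secondary also detects the animal's own IgG. The cause of the return is unknown, which leaves no basis for counting on drinking water to prevent it.

Choose the separate cohort, and run it as follows.

Keep the injections as planned and collect skin about 30 minutes after the fourth. Treat diseased saline controls identically, including the time elapsed since cream. Offset the injections so that no mouse waits longer than another, and snap-freeze as you dissect. Include healthy skin.

Prepare lysates in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS with inhibitors of proteases and phosphatases. Resolve 50 µg, transfer to PVDF, and block using 5% skimmed milk. Probe with 1:500 clone 39B6 overnight at 4°C, then 1:2000 anti-mouse IgG, and read by chemiluminescence. Report total lane intensity over GAPDH.

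Because you care about what the dip represents, prepare a duplicate membrane with the primary omitted. Should the groups still differ on it, change to a non-mouse antibody. Should diseased skin fail to exceed healthy skin, repair the assay or model. If tempol lowers specific signal, keep the timing, and if it does not, examine other intervals or another assay before judging it inactive.

Your day-five tempol and saline mice can provide histology and a spare piece of skin for the 24-hour blot comparison. Put the 30-minute tempol and saline cohort in the thesis budget.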